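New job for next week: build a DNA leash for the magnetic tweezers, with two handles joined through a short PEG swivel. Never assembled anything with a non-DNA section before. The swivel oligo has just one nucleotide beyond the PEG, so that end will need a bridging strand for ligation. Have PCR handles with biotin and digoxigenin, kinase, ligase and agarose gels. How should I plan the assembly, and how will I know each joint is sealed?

Make the awkward joint first, using short oligos, and add the handles afterwards. Ligase wants duplex on both sides of a nick, so one nucleotide beside PEG may ligate poorly. If you can, reorder the swivel with 15 to 20 bases on each side.

Otherwise, order an adapter and a bridge that pairs with the adapter, the lone nucleotide and about 15 bases beyond the PEG. Put two Ts opposite the spacer if it is hexaethylene glycol, or try one to four for other PEGs. Avoid runs of A, which stack and can hold the junction beyond the PEG's reach. Phosphorylate the 5′ ends being joined, anneal swivel, bridge and adapter at 1, 1.5 and 2 µM, and ligate overnight at 16°C with T4 ligase. For this joint, use a slight molar excess of ligase and at most 33 µM ATP, since more strands the adenylated intermediate. Borrow a 15% urea PAGE setup to confirm and purify the longer strand. This also removes the bridge, which would otherwise span your swivel.

Cut the handles to give different, nonpalindromic overhangs. Anneal a short phosphorylated complement to each swivel arm to create matching ends, leaving the PEG unbridged. Ligate all three pieces at equimolar amounts and purify the full-length band from agarose, avoiding UV.

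Test each handle joint separately too. Ordinary agarose cannot prove sealing because nicked DNA holds together, so look for the full-length strand on alkaline agarose, with a no-ligase control alongside.

In the tweezers, expect single tethers of the right length that don't supercoil. Nicks also allow rotation, so trust the denaturing gel for sealing.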